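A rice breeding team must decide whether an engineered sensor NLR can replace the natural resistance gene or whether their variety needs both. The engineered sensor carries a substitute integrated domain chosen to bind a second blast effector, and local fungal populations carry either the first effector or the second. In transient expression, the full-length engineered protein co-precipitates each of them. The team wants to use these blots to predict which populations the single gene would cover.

Test whether each effector activates the engineered sensor before counting it as covered. The reason follows from how a band is produced.

Let D mean association through the integrated domain, and let R mean direct or bridged association through the remaining receptor. Then:

Band with the chimera = D or R.

Swapping the domain changes D but can preserve R. The first effector can therefore give a band even after recognition is lost, and dropping the natural gene would sacrifice that resistance.

Removing the domain and joining its flanks eliminates D:

Band with the deletion = R.

Hence the first experiment should compare natural, engineered and deleted sensors with both effectors at balanced inputs. Finding R does not exclude D, so also measure purified-domain binding by calorimetry. R has been described in few receptors and must be checked in each.

Neither route guarantees signaling. Score cell death with the helper NLR, alongside controls omitting helper or effector. If only the second effector activates the chimera, keep the natural gene, and confirm coverage in rice plants.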